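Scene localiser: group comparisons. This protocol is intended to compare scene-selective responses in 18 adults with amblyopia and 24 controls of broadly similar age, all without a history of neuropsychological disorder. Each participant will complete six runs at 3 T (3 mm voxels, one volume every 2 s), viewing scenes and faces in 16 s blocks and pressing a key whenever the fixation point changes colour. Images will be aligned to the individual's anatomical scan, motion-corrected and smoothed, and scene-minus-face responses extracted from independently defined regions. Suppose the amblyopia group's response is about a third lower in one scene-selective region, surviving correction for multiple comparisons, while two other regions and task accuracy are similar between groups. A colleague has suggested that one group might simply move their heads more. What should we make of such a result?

If this result turned out to be wrong, I would look for something that survives motion correction and leaves button presses untouched. Head movement qualifies, since realignment does not remove spin-history effects or changing distortions. But how much would it take? Movement unrelated to the blocks mostly adds noise, making response estimates less precise without systematically shrinking them. To remove a third of the scene-minus-face response, it would need to be severe or locked to the stimulus blocks, and it would also have to spare two other regions in the same scans. Motion artefacts do vary across the brain, but I have little reason to expect such a large, selective effect in cooperative adults viewing 16 s blocks.

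I also wonder about what reaches the cortex. Someone with amblyopia could detect a colour change perfectly well while fixating less steadily or seeing less detail. However, assuming ordinary binocular viewing with optical correction, the fellow eye supplies good input, and both scenes and faces are seen with the same eyes. A general loss of visibility or attention large enough to cost a third of the response should show in the other scene regions too. Regions differ in their visual preferences, so I cannot exclude a contribution, but it seems unlikely to explain the whole pattern.

I would therefore take the result as a real reduction in scene-selective response in that region, associated with amblyopia, and I would not attribute it to head movement. The colleague can be answered from the existing data by comparing framewise displacement between groups and including it as a covariate, after which I expect the difference to remain. I would test the group-by-region interaction before claiming that the region is affected more than the others, and I would not infer from this design alone that the deficit originates there or impairs scene perception.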